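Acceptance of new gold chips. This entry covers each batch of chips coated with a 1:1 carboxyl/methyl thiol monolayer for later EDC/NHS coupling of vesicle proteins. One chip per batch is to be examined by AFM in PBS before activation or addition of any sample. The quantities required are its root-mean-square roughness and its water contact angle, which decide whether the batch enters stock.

1. Use the chip itself. Poly-L-lysine/glutaraldehyde mica is the starting choice for sizing exosomes, some of which read substantially too small on activated gold even after volume correction. Here there are no particles, and the monolayer is the specimen.
2. Measure the contact angle first, while the chip is clean and dry, because buffer residue alters wetting.
3. Scan several areas in PBS at one scan size, since roughness depends on the area sampled.
4. Level the images, calculate roughness, and accept the batch if both quantities meet the lab's limits.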